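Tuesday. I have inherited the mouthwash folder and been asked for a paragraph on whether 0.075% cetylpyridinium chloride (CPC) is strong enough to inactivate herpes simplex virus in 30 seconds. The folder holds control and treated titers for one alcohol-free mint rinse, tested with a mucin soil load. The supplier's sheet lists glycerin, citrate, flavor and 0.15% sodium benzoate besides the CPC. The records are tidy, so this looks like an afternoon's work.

These titers were produced by the whole rinse, so they reflect whatever activity the other ingredients left CPC with. My instinct was to ask only whether those ingredients kill virus, but they can also protect it. Benzoate weakens CPC, potentially by a couple of logs, and tidy replicates would all share that bias.

Is there enough to matter? Using mM = 10,000 × percent (w/v) / molecular weight, I get about 10 mM benzoate against 2 mM CPC.

I need plain 0.075% CPC, CPC plus benzoate, CPC plus citrate, the rinse and ideally its base, all at equal pH, mucin and time. I will stop them on spin columns, check recovery and cytotoxicity, and compare log10(control titer / treated titer). If CPC clears everything with and without benzoate, I will shorten the exposure. Then I will see whether the rebuilt mixture matches the bottle.

The evidence is slim and concerns another virus, so I cannot simply add two logs. Today's paragraph will say that the result belongs to this rinse and probably underestimates CPC.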